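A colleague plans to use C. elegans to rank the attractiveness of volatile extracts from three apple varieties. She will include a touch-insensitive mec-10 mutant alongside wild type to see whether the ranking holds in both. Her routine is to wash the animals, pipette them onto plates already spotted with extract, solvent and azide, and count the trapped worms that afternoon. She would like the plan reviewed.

A quick reading could mistake a late start for weak attraction. Another touch mutant, mec-4(u253), clumps for roughly 15 minutes after washing, which might lower its score or just postpone arrival. Her strain and extracts differ, so she should first watch some washed animals, and keep her routine if all separate promptly. Delaying the odor is workable with dilute volatile attractants, without being a proven improvement. If she sees clumps, I recommend giving both strains 15 minutes on unspotted agar, confirming dispersal, applying extract and solvent, and adding azide 5 minutes afterward.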